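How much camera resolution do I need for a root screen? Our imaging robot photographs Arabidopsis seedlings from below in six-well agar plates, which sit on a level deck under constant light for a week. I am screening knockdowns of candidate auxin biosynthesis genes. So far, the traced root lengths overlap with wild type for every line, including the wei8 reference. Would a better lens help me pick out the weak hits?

A sharper image is unlikely to help much, because wei8 roots really are close to normal length when grown that way. The biggest gain should come from standing the agar upright during a dark-to-light schedule. That schedule shortens wei8 roots on level agar, but on vertical agar it also severely disturbs gravitropism and makes meristems degenerate.

Switch to square plates, each carrying wild type, wei8 and some knockdowns. After stratification and two hours of light, rack them vertically at about 22°C for three days in darkness, then four in continuous light. Use the robot only for the final photograph.

Have the software divide each root's downward displacement by its traced length. A straight descent scores one, and wandering scores less. Then inspect propidium iodide-stained tips by confocal microscopy.

The orientation effect is documented mainly by one laboratory's images of wei8, so check that your two controls separate before running the collection. If they do not, vary orientation and lighting until they do. Confirm hits by auxin measurement or rescue.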